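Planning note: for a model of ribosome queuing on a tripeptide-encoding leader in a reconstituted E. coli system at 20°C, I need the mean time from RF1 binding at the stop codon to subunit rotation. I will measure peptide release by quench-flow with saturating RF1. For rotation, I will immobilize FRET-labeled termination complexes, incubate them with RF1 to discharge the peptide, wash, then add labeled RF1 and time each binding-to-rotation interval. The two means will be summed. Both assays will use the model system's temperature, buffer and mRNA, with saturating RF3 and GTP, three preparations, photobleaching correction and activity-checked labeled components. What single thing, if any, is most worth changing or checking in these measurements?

Adding two means is valid even for correlated or nonexponential steps, provided the second interval begins in the state where the first ends. Matched temperature, buffer and mRNA remove the obvious discrepancies between your assays. Saturating RF1 makes the binding wait in the quench-flow negligible, and you have covered photobleaching and label activity.

The difficulty is the state in which your rotation clock starts. In normal termination, RF1 binds a nonrotated ribosome carrying peptidyl-tRNA and is already accommodated when the peptide leaves. Your pretreatment and wash instead leave a ribosome with an empty A site and a deacylated P-site tRNA. That tRNA can enter the P/E hybrid state, so the ribosome can rotate before labeled RF1 arrives, and RF3 with GTP favors this. You would be timing RF1 rebinding to a complex that has already terminated and had time to relax.

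Selecting molecules that are nonrotated at binding would only partly help. The rebound RF1 must still accommodate, a step already counted in the release time, and it may also make brief visits that never reach the state left by catalysis. These errors could lengthen or shorten the interval. The two routes might converge on the same slow step, making the sum a fair approximation, but neither assay tests that, and three preparations would reproduce any bias. On a leader this short, the terminating ribosome covers the initiation site, so an error in its dwell time feeds directly into your queuing model.

There is thus a real risk that the sum does not describe first-round termination, and I would drop the RF1 pretreatment. Deliver labeled RF1, with RF3 and GTP, to immobilized complexes that still carry the tripeptide, and time from first binding to rotation. That interval already includes hydrolysis, so use it directly without adding the quench-flow mean.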